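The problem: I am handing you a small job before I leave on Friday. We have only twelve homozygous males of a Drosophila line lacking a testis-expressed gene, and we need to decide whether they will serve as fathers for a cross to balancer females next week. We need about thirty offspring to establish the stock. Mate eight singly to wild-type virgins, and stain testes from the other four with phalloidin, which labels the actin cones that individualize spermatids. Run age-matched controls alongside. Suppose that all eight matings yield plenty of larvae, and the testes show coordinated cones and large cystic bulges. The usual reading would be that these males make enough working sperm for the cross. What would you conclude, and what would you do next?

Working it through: What we need from these males is about thirty offspring, so the question is whether larvae from wild-type mothers this week predict adults from balancer mothers next week. Let me try to make that prediction fail.

The staining alone could mislead us, since cones can travel normally while sperm later fail to swim, enter storage or activate an egg. But all eight males produced plenty of larvae with virgin females, so enough sperm got through every one of those steps. Hatching also argues against a serious paternal effect, because the familiar ones in flies kill early embryos. A defect that kills only after hatching is conceivable, but the offspring will be heterozygous, and nothing about this gene points that way.

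The strongest contrary story is that the males make one good batch of sperm and then run out, perhaps because the gene maintains the germline. This week's matings would then spend what we need next week. Yet their dissected counterparts have coordinated cones and large cystic bulges, which means further cysts are being individualized. I also know that making sperm takes around ten days in this fly, so even a recent failure of the stem cells would leave cysts still coming through. The staining can't guarantee next week's output, but fertility would have to collapse in nearly all eight males within days, and we have no sign of that.

Could the balancer females be the obstacle? They are often less productive than wild type, and only some offspring may carry the chromosome we want. Still, one successful female ordinarily gives dozens of adults, and we have eight proven fathers that can each mate repeatedly. Even losing a couple of males and halving the others' output would leave a comfortable margin. A subtle fertility defect remains possible, but measuring it wouldn't change this decision.

I'm confident that the usual reading is right and that these males make enough working sperm for the job. I would keep the eight and cross them to virgin balancer females next week as planned, with no further tests.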